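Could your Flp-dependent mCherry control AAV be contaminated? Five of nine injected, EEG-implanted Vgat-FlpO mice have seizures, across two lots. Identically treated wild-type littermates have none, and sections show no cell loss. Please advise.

Contamination is unlikely. Two lots give the same result, and endotoxin or another toxic impurity should also affect the wild types. A stray Flp-dependent ablation vector would spare them, but should cause cell loss. The likeliest cause is the Vgat-FlpO line itself, in which even heterozygotes can seize after injection and implantation. The insertion may weaken inhibition without killing cells, but the mechanism is uncertain, and surgical injury or a colony mutation could contribute.

I would proceed in this order:

1. Check zygosity and parentage in affected and unaffected mice, and ask about handling seizures or unexplained deaths, though routine handling easily misses seizures. If affected mice are homozygous, move to heterozygotes, but do not assume these are unaffected.

2. Compare Vgat-FlpO mice given implants alone, vehicle plus implants, and mCherry virus plus implants. Use about eight per group, with two to three weeks of continuous video EEG after two weeks of recovery. Seizures without virus show that the vector is not required. Video of unoperated carriers helps establish whether surgery is the trigger.

3. If virus-free carriers seize, inspect the cortex beneath the electrodes and use shallower epidural placement. If seizures persist and you need seizure-free mice, change to another driver or a Dlx enhancer vector in wild types, and confirm a quiet baseline first.

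4. If only virus-injected carriers seize, consider expression burden, since only Flp-positive mice make mCherry. Look for aggregates and gliosis, then try a five- to tenfold lower dose or a different fluorophore.

5. If the seizures follow this particular vector, request identity and endotoxin data for both lots, sequence the packaged DNA, and try an independently produced preparation. A Flp-dependent construct that alters activity could escape your histology, and two lots can share a plasmid stock, so save an aliquot of each now.

Keep all nine carriers in your analysis, including the five affected. Their seizure rate is the background against which your experimental group must be judged, and wild types alone would hide it. If you plan to ablate or silence cells, record at least a week of baseline first and compare changes in seizure frequency between treated and control carriers. In mice already seizing, you can conclude at most that treatment worsened epilepsy.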